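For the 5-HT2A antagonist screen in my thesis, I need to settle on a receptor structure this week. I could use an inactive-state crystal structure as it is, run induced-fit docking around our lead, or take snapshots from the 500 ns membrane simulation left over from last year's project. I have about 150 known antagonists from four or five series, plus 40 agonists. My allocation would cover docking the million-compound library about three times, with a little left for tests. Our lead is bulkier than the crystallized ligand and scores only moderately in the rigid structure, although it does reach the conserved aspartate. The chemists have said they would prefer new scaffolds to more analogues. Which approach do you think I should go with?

I would use the crystal structure as your default and add one induced-fit model only if it earns its place in a short benchmark. Your lead already reaches the aspartate, and a moderate score is weak evidence of a bad pocket. Relying solely on a model fitted around it risks favouring more analogues.

- Group about 25 top-scoring induced-fit models into three to five clusters by interaction fingerprint, and take each cluster's best scorer. Include singletons, flipped poses and those missing the salt bridge: screening uses the empty pocket, so an odd pose sometimes gives the best model, and only benchmarking will tell.
- Cluster the simulation by pocket shape to obtain about five snapshots.
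- Dock your antagonists and roughly 30 decoys each, matched for charge and size, into both sets and the crystal structure. This costs about 5% of one library run.
- Compare early enrichment by series, excluding the lead's series when judging induced-fit models, and confirm the winner on held-out antagonists. Treat the agonists as a secondary check, since docking predicts efficacy poorly.

Add a second structure if it recovers series that the crystal misses. A snapshot can take that place if it wins, although simulated pockets often narrow when no ligand is present. If nothing clearly helps, use the crystal alone.

Two library runs leave one in reserve for mistakes and redocking. Rank each separately, because raw scores shift between structures, then require the Asp155 salt bridge in your hits and remove close analogues of known ligands, starting at an ECFP4 Tanimoto above 0.4. Confirm antagonism in a functional assay.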